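Three hours on a slow rotator can take about a third off the platelet count of citrated blood. The platelets gather into clumps that the counter misses, though the tube was filled perfectly. What I take from this reading is that correct preparation doesn't guarantee composition later, so long as the contents remain free to interact.

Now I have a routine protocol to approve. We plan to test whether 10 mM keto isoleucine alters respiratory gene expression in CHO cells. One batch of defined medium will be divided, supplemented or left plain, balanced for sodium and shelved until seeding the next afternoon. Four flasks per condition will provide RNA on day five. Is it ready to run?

The shared batch is my perfectly filled tube, and the shelf and incubator supply the wait. Our media begin alike, but the additive may then change something else. If it removes a nutrient, I could describe a response to scarcity as direct regulation by the keto acid.

Platelets can't identify the nutrient, and keeping bottles still is no answer to a chemical loss. The relevant fact is that keto isoleucine can deplete riboflavin, which supplies respiratory cofactors, even in fresh medium. About two thirds may go at our dose, though that number is loose. Thiamine makes adducts yet barely changes.

Before approving, I'll require riboflavin assays by standard addition on both finished media, at seeding and after five cell-free days in the incubator. If the gap exceeds assay variability, we'll add a riboflavin-restored arm and see which expression changes persist.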